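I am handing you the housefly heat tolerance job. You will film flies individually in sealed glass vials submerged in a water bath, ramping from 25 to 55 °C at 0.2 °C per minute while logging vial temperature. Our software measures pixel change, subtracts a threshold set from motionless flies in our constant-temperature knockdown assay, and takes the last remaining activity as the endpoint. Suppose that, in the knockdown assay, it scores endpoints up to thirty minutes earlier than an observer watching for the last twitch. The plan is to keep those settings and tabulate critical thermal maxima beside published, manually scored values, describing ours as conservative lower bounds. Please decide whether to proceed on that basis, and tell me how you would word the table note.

Thirty minutes at 0.2 °C per minute is 6 °C, so it is tempting to say our values run up to six degrees low. But that gap was measured at constant temperature, where a failing fly can twitch faintly for a long time. On a ramp, injury accelerates as the temperature climbs, which should compress that tail considerably. I cannot carry the size of the error across.

Can I at least keep its direction? Missing small twitches can only make the endpoint early, provided everything above threshold really is a living fly. That threshold came from a bath at steady temperature. A bath warming by thirty degrees releases dissolved air as bubbles on the glass, and condensation can shift inside sealed vials. The ramp also continues to 55 °C, well beyond where I would expect houseflies to survive, so the camera will film corpses that may contract or slip. Because the software takes the last activity, a single such event could move the endpoint several degrees upward. Slow optical drift would probably stay below threshold, but a detaching bubble might not.

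Thermal lag does not trouble me, since vial temperature is logged. The published values are harder to dismiss, because they may use other ramp rates or score loss of righting, which precedes the last movement. Even a perfectly detected final twitch could therefore lie above a manual value.

I am confident that the lower-bound claim is unsupported, although late artefacts are only a risk. I will proceed without that claim, first running one full ramp with dead flies alongside live ones to reset the threshold if necessary, and scoring the live flies from those videos by eye, blind to the software's answer.

Once the blanks are measured, my note will read: "Critical thermal maxima are vial temperatures at the last automatically detected movement during a 0.2 °C per minute ramp. Automated minus manual endpoints on the same ramp recordings averaged X °C (range Y to Z, N flies). Published values were scored manually under their own protocols and are not directly equivalent."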